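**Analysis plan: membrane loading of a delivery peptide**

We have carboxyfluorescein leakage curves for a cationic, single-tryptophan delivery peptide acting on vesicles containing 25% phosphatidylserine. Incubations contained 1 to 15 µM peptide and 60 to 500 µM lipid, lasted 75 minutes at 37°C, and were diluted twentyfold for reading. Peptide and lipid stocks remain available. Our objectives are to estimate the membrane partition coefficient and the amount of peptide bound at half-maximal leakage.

**Rationale.** Both estimates will come from tryptophan spectra. Regressing equally effective doses on lipid concentration, known as equi-activity analysis, yields apparent coefficients that may be severalfold higher, however good the regression. Leakage may reflect insertion, translocation and defect formation, whereas emission reports the peptide's surroundings.

**Samples.** Dye-free mixtures will span the peptide and lipid ranges as they stood before the twentyfold dilution. Buffer, temperature and the 75-minute incubation will be unchanged.

**Acquisition.** We will excite stirred samples at 280 nm, acquire complete emission spectra and subtract blanks with equal lipid content.

**Fitting.** A peptide standard in buffer will define a log-normal free band, expected near 355 nm. Each sample will be modeled as that band, with position and width locked, plus a bound log-normal band whose amplitude, position and width are all fitted. A fully bound standard is unnecessary.

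**Primary estimates.** Free peptide F will equal the standard's concentration multiplied by the sample's free-band amplitude and divided by the standard's amplitude. For total peptide P and lipid L, bound peptide per lipid will be x = (P − F)/L. The mole-fraction partition coefficient will be K = x(55.3 M)/F.

We will tabulate K by condition, because its dependence on either concentration can reverse direction. Loading at half-maximal leakage will be interpolated from neighboring measurements.

**Quality control.** Accepted fits must have x between zero and P/L and a blue-shifted bound band, with 330–335 nm expected for a buried residue. Dynamic light scattering will test for aggregation at the incubation concentrations. If emission does not shift, we will report that these spectra cannot determine binding.

**Secondary analysis.** We will fit half-maximal doses to P = x(L + 55.3 M/K) and label both parameters apparent. Because support for the discrepancy is limited and its cause unproven, we will examine its direction and size without assuming a conversion factor.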